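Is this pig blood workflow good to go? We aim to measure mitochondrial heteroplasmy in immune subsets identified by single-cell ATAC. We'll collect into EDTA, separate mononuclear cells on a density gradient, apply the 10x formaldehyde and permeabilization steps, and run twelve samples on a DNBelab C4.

Best answer: You're assuming that a fixation step travels between instruments. But fixation changes the material that enzymes must later copy, and different kits may tolerate that change unequally.

In your case, formaldehyde crosslinks might interfere with PCR after C4 encapsulation. Whatever the reason, cell lines handled like this return less than 20% mitochondrial fragments. I'd suspect the same in pig cells, leaving noisy heteroplasmy estimates that hide differences between subsets.

Cold absolute methanol is the better starting fixative on C4, giving cell lines 60% or so, plus cleaner signal at transcription start sites. Yield depends on cell type, so test one sample both ways first. For the methanol half, use 1 mL, precooled, for 10 minutes on ice, wash with cold PBS, then permeabilize in 0.1% NP-40 buffer. Switch all twelve if mitochondrial share and start site enrichment improve at equal depth.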